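Turning something down is easily confused with turning it off, and what remains can do a surprising amount. Take LKB1, an enzyme that restrains tumours. Its K78I mutant is called dead, and indeed fails to slow tumour growth. But it restores gene expression, probably because that job needs very little activity. Your verdict depends on what you measure.

Now take a T7 promoter in a bacterium. Flood it with repressor, and output still levels off above background, possibly because polymerase enters briefly after DNA replication. The harder the promoter is driven, the more escapes. In both examples, the supposed zero is doing real work.

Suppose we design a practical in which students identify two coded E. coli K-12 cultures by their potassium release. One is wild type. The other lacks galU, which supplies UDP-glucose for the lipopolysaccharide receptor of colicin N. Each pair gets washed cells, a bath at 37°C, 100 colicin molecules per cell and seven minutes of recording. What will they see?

Notice that we have interfered with making an ingredient, and are counting on the finished product to vanish. Wherever a response needs only a sliver of the normal amount, that is a poor bet. Our deletion is the counterpart of K78I or the repressor, and the magnifier is the cell's million or so lipopolysaccharide molecules. Even a hypothetical 1% left intact would offer a hundred receptors per colicin. That is probably why ΔgalU responds almost like wild type. Your students will see two similar curves and struggle to assign them.

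So give them a transferase deletion, which behaves quite differently from this supply deletion. ΔwaaF stays flat, as does ΔwaaG over seven minutes. Don't select by growth, which calls both ΔgalU and ΔwaaG partly sensitive. Rehearse with the electrode at the class dose, and check in three independent runs that the mutant matches untreated cells.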